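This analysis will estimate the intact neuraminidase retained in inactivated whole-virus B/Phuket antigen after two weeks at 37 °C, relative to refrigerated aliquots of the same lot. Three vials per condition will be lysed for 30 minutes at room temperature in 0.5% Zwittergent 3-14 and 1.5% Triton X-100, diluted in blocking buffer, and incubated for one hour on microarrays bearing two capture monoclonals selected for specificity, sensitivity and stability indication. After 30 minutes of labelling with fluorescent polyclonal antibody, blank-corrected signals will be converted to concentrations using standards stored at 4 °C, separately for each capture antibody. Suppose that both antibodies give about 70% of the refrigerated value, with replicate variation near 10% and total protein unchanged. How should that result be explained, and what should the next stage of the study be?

A neuraminidase tetramer spends two weeks at 37 °C in a viral membrane, where it may gradually unfold, dissociate or aggregate. It then meets mild detergents for 30 minutes, is diluted, and is captured. Those short steps are unlikely to reverse established damage, and refrigerated samples and standards undergo them too. Extraction could finish off some weakened molecules, but these detergents generally preserve the folded head, so this is unlikely to account for most of the loss.

A denatured molecule might still bind the capture antibodies, overstating what remains intact. For the true retention to be much lower, however, both antibodies would have to recognize damaged protein substantially and to a similar degree, despite being selected to indicate stability. The polyclonal label cannot report protein that was never captured. Unchanged total protein argues against bulk loss, although neuraminidase is only a small part of that total.

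The best explanation is that about 30% of the neuraminidase has lost its native antigenic structure, leaving about 70% intact relative to refrigeration. That decline is well beyond the roughly 8% standard error of the comparison. The next stage should be a time course at several temperatures, with enzyme activity measured alongside, followed by testing whether the decline predicts weaker induction of neuraminidase-inhibiting antibodies.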